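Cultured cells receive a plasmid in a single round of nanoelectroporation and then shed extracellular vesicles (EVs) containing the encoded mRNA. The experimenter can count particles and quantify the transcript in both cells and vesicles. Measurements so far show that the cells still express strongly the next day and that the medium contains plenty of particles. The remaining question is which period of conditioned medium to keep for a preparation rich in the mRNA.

Most people would harvest the next day, allowing time for transcription, packaging and export. Consider, however, what accumulates in the dish.

If an interval contributes N particles averaging L copies each, it adds M = NL copies. A pooled harvest therefore has yield ΣM and loading ΣM/ΣN. Any interval whose L is below the running average lowers that average.

Cellular expression cannot stand in for L. EV mRNA can peak alongside cellular mRNA at roughly 8 hours, then drop quickly while expression persists. Particle release peaks nearer 12 hours, so later intervals can give heavy weight to poorly loaded vesicles.

Both terms must therefore be measured from the start. Collect and replace the medium every 4 hours from poration to 32 hours. Isolate small EVs by size exclusion, count N, and measure M in DNase-treated RNA against synthetic mRNA standards. Keep the early fractions, and stop when ΣM levels off while ΣN keeps growing.

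Start with 0–16 hours, or test stopping at 8–12 for richer vesicles. These timings rest on limited evidence, so let your own sums decide.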